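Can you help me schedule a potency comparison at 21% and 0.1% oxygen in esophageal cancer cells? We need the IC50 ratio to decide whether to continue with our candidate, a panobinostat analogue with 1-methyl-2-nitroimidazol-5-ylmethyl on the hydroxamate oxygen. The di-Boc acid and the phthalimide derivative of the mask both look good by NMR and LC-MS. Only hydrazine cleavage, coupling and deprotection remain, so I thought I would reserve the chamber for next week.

Hold the booking, because your synthesis needs rerouting. Cleaving that phthalimide produces an unstable hydroxylamine, and quick, cold handling may still leave you without compound. Put the mask onto the finished hydroxamic acid instead.

Start by treating the di-Boc acid with carbonyldiimidazole (1.5 equivalents, THF, one hour), then hydroxylamine hydrochloride (2 equivalents, 18 hours). Separately, prepare the chloromethyl nitroimidazole, a potent alkylator, from its alcohol.

Next, give the isolated hydroxamic acid 20 minutes with NaH in dry DMF at −5 °C, add the chloride, and leave it for 18 hours at room temperature. Use 1.0–1.1 equivalents of each. Thermal runaway is possible, so run small batches without heating. About 70–85% is plausible, but your scaffold needs a pilot.

Establish O-attachment by carbon NMR and a negative ferric chloride test, deprotect with TFA/triisopropylsilane, and purify by HPLC.

Book once HPLC shows no free drug, since traces pull the ratio toward one. Then run matched dilution series alongside parent and vehicle controls, and divide the IC50 in air by the hypoxic IC50.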